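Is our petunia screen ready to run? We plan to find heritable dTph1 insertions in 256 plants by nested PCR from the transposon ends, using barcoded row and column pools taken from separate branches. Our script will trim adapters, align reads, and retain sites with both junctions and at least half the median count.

Best answer: Your script judges many different templates by their yield after copying. Some sequences consistently copy poorly, however deeply you read the products. In plant transcript cloning, a minor form can dominate every replicate with one primer, probably because its leader sequence amplifies more easily.

Your templates are junctions, so I suspect you would discard real insertions. In maize, even one insertion's two ends often differ over tenfold, probably through their repeats and flanks, although each insertion's yield is reproducible between pools.

Drop both requirements. Sum the ends, normalise pool totals, and call anything above background in exactly one row and one column. To check this in petunia, plot row against column counts, which should correlate, and genotype progeny for some weak, one-ended calls.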